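Dear colleague,

You might assume that a point mutation in one fly gene leaves its neighbour alone. But when both proteins are read from a single RNA, the neighbour's protein can dwindle too, perhaps through poorer translation. Restore only the named gene, and you get living flies that remain impaired.

You might also assume that a mutation at the surface where two BRAF kinase molecules meet tests only their partnership. It loosens the binding of certain inhibitors as well, so a vanished drug response can overstate the need for pairing. Each supposedly selective tool has a second casualty, which stays hidden until somebody measures it.

That brings me to your project.

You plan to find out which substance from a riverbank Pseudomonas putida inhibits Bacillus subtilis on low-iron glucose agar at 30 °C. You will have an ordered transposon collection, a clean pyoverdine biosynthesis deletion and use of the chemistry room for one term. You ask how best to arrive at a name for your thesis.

Every mutant on that list argues by subtraction, and where products rely on common equipment you may subtract more than you intend. Think of pyoverdine as the named fly gene or the kinase pairing. The second casualty would be another antimicrobial, and your thesis would award its activity to pyoverdine.

Loss of pyoverdine synthesis can abolish such an activity in P. putida, although shared equipment is only a proposed explanation. Unlike the flies, your mutant could recover completely when the gene is restored, and still mislead you. Nor will adding iron help, since it closes the same pathway.

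Please purify pyoverdine on C18, check it by HPLC, and test it on your usual lawn across the concentrations the strain produces, with iron-saturated and solvent controls. See whether any inactive mutant, or another low-iron medium, still yields plenty of it. Fractionate active cultures too, holding the gradient at 100% acetonitrile to recover very hydrophobic compounds. Write "pyoverdine" only if it inhibits strongly enough at natural levels and the activity travels with it.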